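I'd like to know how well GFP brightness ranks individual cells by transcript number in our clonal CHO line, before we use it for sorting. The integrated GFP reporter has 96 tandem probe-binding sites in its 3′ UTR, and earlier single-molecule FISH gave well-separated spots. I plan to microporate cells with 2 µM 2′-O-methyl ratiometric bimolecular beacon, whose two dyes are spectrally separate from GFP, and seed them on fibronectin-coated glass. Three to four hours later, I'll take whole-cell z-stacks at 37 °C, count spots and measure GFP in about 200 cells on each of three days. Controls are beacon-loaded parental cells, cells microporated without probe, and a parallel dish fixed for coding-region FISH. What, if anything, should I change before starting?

Your comparison depends on the beacon finding most transcripts without changing their number, so I would start with probe supply. A cell of one or two picolitres holds over a million molecules at 2 µM. Even if microporation delivers only a tenth of that, a few hundred transcripts with 96 sites each need just tens of thousands. Depletion should matter only at much higher counts, which your well-separated FISH spots make unlikely.

Background also looks manageable. An imaging volume of a few tenths of a femtolitre would contain a few dozen free beacons, mostly quenched, against dozens of open ones on a transcript. Hybridization should take minutes to tens of minutes, well within your wait, and the modified backbone should resist degradation that long. The parental cells will reveal false spots.

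Movement could cause double counting. A large transcript diffusing at a few hundredths of a square micron per second shifts about a tenth of a micron between planes taken 100 milliseconds apart, which is less than a spot's width. Occasional transported particles will be miscounted, but should barely alter the ranking.

Could the probe change expression? It binds outside the coding region, and ordinary GFP persists for about a day, so even a complete translation block for four hours would change brightness by only about a tenth. Your probe-free cells and coding-region FISH cover gross disturbances of protein and RNA.

That slow turnover does mean GFP averages over a longer history than the transcripts, which probably last hours. This may weaken the correlation, but it is a real limitation of sorting on GFP and exactly what you want to measure. Six hundred cells are ample for that.

I would go ahead unchanged, and I am fairly confident the answer will be usable. Calculate the rank correlation separately for each day, checking that live counts resemble the parallel FISH distribution, particularly at the high end.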